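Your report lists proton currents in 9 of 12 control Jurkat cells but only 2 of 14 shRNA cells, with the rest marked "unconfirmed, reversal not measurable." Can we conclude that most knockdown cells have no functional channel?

No. "Unconfirmed" means that we couldn't verify proton selectivity in those cells. Measuring reversal needs a resolvable tail current, so a cell with a small remaining current can fail just as a cell with none does, and shRNA usually leaves some protein. Three of the 12 controls also went unconfirmed, which shows that this can happen without knockdown.

What we can say is that proton currents were confirmed less often in shRNA cells (2 of 14 versus 9 of 12, p of about 0.004 by Fisher's exact test). That is consistent with reduced expression, provided that recording quality was similar in the two groups.

I would next reanalyze the existing traces, including every cell that meets the same seal and access criteria, whether or not reversal was measurable. We should measure the slowly activating outward current at one voltage and pulse length, divide by capacitance, and plot every cell, ideally blind to group. Poor recordings count as missing data, while good recordings with little current stay in. That estimates the size of the reduction and shows whether the unconfirmed cells are flat or just small.

If that is ambiguous, we should record more cells at pH 6.0 inside and 7.5 outside, with steps to about +80 mV before and after 100 µM zinc. The zinc-sensitive current can be measured without good tails. Interleaving the groups across at least three independent cultures, with a nontargeting shRNA control and qPCR or a blot, would make the comparison convincing. Even then, flat cells should be described as having no current above a stated detection limit, and if we need cells with no channel, a knockout is the better tool.

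For now, I'd write: "Proton currents were confirmed in 2 of 14 knockdown cells and 9 of 12 controls; residual channel activity in the remaining cells could not be excluded."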